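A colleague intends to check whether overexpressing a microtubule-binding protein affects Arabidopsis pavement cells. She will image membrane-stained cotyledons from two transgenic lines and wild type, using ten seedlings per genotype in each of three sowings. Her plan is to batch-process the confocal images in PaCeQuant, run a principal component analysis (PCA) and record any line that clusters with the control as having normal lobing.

On images like these, PaCeQuant often gives lower areas and higher circularity and solidity than hand tracing along a diagonal. A genotype that is more lobed by hand can even land on top of wild type in the PCA, although a strong loss of lobes still stands out. Her plan could therefore pass an altered line as normal, and multiplying by a constant won't repair it, as the relationship is nonlinear.

One suspicion is that the program drops or chops up the biggest, most convoluted cells. I wouldn't put money on that yet, with another suspect in the room: the two methods picking and drawing cells differently, and the PCA drowning a modest shift in ordinary variation.

The main addition I'd ask for is a sample the software has no say in. For any line resembling the control, she should anonymize both sets of images, draw a diagonal on each and outline all in-focus cells that meet it. Her three sowings of ten seedlings are suitable, provided each yields at least 60 cells per genotype. She should then run separate tests on area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). A drop in the latter two usually means more lobing.

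Conflicting answers wouldn't automatically make her tracing the winner. She would need to outline every complete cell in a few fields per genotype and check them against the software for losses, splits and shifted borders. Giving both sets the same circularity test and PCA, on the same parameters, separates the measuring from the statistics. If the software's outlines are bad, my first try would be hand values for area, circularity and solidity, with automated lobe number and width from well-outlined cells only.

I would approve the plan once "normal" requires hand-measured confidence intervals, with seedlings as replicates, that exclude a meaningful effect.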